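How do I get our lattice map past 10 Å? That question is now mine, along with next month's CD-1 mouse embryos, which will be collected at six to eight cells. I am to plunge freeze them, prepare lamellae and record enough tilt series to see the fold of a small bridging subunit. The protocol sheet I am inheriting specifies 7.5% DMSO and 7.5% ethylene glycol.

That sheet is meant for intact embryos. Individual blastomeres need only 2.33% of each agent to vitrify, and they give clearer tomograms and more lamellae from the same embryos. I can't credit the clarity to dose for certain, since microscope hardware and milling may contribute heavily.

My choice is the same regardless. I will dissociate zona-free embryos with a short trypsin digestion, step through 1.75% and 2.33% each in KSOM for 3 minutes per bath, and spread the cells out. Then I'll plunge, about 10 minutes at most after starting dissociation, and run automated milling.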